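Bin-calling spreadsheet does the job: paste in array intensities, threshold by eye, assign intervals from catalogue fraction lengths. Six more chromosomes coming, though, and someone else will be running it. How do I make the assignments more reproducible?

Replace the by-eye threshold with a fixed rule based on controls, since that is where two operators will differ most. You can keep the spreadsheet.

1. Normalise every array the same way. Scale to the median of probes on unaffected chromosomes, then express each probe as a log2 ratio to the intact parent, so that bright and dim probes are comparable.

2. Calibrate absence from a control lacking the whole chromosome or arm, if you have one. Rescale each probe so that this control is 0 and the parent is 1, and drop probes whose controls differ by less than about three replicate standard deviations. Without such a control, use probes already known to be deleted to estimate the absent level.

3. Allow three calls. Reasonable starting values are absent below 0.3, present above 0.7 and uncertain in between. Tune them on your finished data, then freeze them.

4. Assign bins by pattern. With terminal deletions ordered by breakpoint, each probe should switch between absent and present only once, so call it proximal to a breakpoint only if the less deleted lines retain it too. Flag anything else, and report a wider interval when an uncertain call borders the switch. Many conflicts in one line suggest a wrong breakpoint order, an extra deletion or a hidden retained fragment, which makes distal probes look proximal. If reordering doesn't resolve them, give those probes their own bin and place it using the other lines. Retest isolated conflicts.

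5. Keep fraction lengths in one lookup table with their source. They are approximate cytological measurements, so name bins by the flanking lines too, and order the lines to minimise conflicts, even when that contradicts the catalogue. Keep lines with identical values separate, as their breakpoints may differ.

6. Lock the formulas, match pasted data by probe ID, and use a fresh copy of the template for each chromosome. Put manual overrides in their own column, with a reason.

Before handing over, write a page of instructions and have your colleague redo a finished chromosome from the raw intensities without seeing your calls. Any disagreements will show where the rules need tightening. A short R or Python script is better if you expect repeated reanalysis, but for six chromosomes a locked template is enough.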